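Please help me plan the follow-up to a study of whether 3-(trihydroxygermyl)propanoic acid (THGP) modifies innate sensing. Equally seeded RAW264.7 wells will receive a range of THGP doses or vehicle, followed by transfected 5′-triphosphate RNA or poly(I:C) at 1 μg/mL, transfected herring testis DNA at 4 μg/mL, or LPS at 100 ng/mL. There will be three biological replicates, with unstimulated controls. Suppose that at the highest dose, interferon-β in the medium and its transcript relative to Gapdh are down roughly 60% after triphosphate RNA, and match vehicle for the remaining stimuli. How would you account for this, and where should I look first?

Since the effect appears at your highest dose, I would first ask whether THGP is killing cells or slowing their growth. Explaining a 60% fall in secreted interferon that way would take the loss of roughly half the productive cells, which should also lower the other three responses. It would not readily explain the fall in transcript relative to Gapdh either. Toxicity therefore fits poorly, as does a shift in Gapdh itself.

THGP is also a carboxylic acid, so a high dose could acidify the medium or disturb the transfection complexes. But a pH change large enough to impair signalling should show up across stimuli, and poly(I:C) and DNA both need transfection too. Unless both of those responses are saturated, a delivery defect of this size would be visible. Neutralising the stock is sensible, but I would not expect it to remove the effect.

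The more interesting extra chemistry is in the trihydroxygermyl group, which reversibly complexes cis-diols, including the ribose of nucleotides. That makes an interaction with the RNA itself plausible. Internal RNA residues lack a free cis-diol, so any such binding would favour an end or free nucleotides, and RIG-I depends heavily on reading RNA ends. This is a candidate mechanism, although your data would not yet locate a binding site.

I would account for the pattern as selective inhibition at or near RIG-I recognition of triphosphate RNA. Transfected long poly(I:C) signals largely through MDA5 and shares MAVS, TBK1 and IRF3 with RIG-I, so its normal response argues against a block in that shared machinery. Look first at whether THGP reduces binding of purified RIG-I to biotinylated triphosphate RNA, then measure its binding to the RNA and protein separately. If binding is unaffected, move on to RIG-I ATPase activity, ubiquitination and recruitment to MAVS.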